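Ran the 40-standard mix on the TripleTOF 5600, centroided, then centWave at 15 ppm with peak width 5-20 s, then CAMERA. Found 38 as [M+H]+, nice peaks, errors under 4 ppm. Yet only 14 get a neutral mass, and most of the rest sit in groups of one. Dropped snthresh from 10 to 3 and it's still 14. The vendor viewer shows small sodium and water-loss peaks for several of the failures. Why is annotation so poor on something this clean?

Most likely centWave is discarding the weak adduct peaks before CAMERA sees them. CAMERA needs at least two related ions to infer a neutral mass, so a lone [M+H]+ gets nothing. I'd work through these in order:

1. Turn off the prefilter. The default, c(3, 100), requires three scans at or above 100 counts, which small peaks in centroided TripleTOF files often miss. It acts before snthresh, so your change couldn't rescue them. Try prefilter = c(0, 0), noise = 0 and snthresh = 6. Expect a slower run and more features, then tighten only as far as your standards keep their sodium and water-loss peaks.
2. Relax grouping if the ions are picked but separated from their parents, since true adducts can differ in peak shape. Run findAdducts straight after groupFWHM, and if that helps, restore groupCorr with cor_eic_th near 0.5, or lower if known pairs split.
3. Check the rules if they're grouped but unannotated. Confirm positive polarity, allow 10-15 ppm and make sure water loss is included.
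4. Loosen the peak limits only if ions are still missing, as this usually gains little. Weak ions have noisier masses and look narrower, so try 25 ppm and a peak width of 3-20 s.

To tell these apart quickly, take three failures and search the XCMS peak table for ions 21.982 above and 18.011 below [M+H]+. Read their heights in the converted file, since the vendor viewer's scale can differ.

Don't expect all 38, because some compounds give only one ion. Match those directly by m/z and retention time. For unknowns, keep lone features as tentative [M+H]+, or try findMAIN, which accepts single ions but gives more candidates to verify.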